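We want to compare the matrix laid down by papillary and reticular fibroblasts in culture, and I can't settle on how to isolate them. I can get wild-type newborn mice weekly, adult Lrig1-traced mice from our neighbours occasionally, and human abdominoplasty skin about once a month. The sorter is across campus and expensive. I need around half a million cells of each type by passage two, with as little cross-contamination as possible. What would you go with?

I'd use the human skin and separate the layers with a dermatome. It needs no sorter, and one abdominoplasty should comfortably supply your numbers by passage two.

1. Pin out 20 to 30 square centimetres and take the top 200 to 300 µm for papillary cells.

2. Discard everything down to about 1 mm, since this gap protects your purity. With a fresh blade, collect the deeper dermis, trimming away fat and follicles.

3. Remove the epidermis from the top slice after overnight dispase, about 2 U/ml at 4°C.

4. Mince each layer and digest in 1 to 2 mg/ml collagenase I at 37°C for two to four hours, allowing longer for reticular tissue. Strain and plate in DMEM with 10% serum.

5. At passage two, check for higher PDPN and NTN1 in papillary cultures, and higher TGM2 and MGP in reticular ones.

Freeze matched pairs from at least three donors. For matrix, seed both at confluence, because papillary cells grow faster, and add fresh ascorbate at 50 µg/ml every other day for about ten days.

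If you need mouse cells, sort pooled P2 dermis for PDGFRα positive, Sca1 negative cells, separating papillary (CD26 positive) from reticular (CD26 negative). The reticular marker Dlk1 is lost after birth, so check the staining before relying on it. Save the traced adults for questions about developmental origin, since efficient Lrig1-CreER induction also labels reticular fibroblasts, which would contaminate your papillary sort.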